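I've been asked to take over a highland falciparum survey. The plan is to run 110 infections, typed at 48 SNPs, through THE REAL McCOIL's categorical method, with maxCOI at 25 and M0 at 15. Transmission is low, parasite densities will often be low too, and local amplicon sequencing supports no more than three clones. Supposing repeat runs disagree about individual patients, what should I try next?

My instinct would be longer chains. But I notice that the search both starts and is allowed to roam far from any believable answer. A fit with that much freedom, and little information on some samples, may return extreme values that I'd have assumed the data excluded.

Low densities mean missing calls, and those samples are the ones I'd watch, along with any carrying more minor than major alleles. In low-transmission simulations, a roomy cap can give such samples huge estimates even when they hold one clone and have no heterozygous calls. Uncertain allele frequencies might be responsible, or a chain that never comes down from its high start. Since that's unresolved, I can't count on longer runs, and averaging runs would carry invented clones into the result.

So I'll set maxCOI to 3 and M0 to 2. Then I'll try caps of 6 and 25, each from low and high starts, comparing every patient, including those first called single-clone. A jump without heterozygous calls counts as an artifact. For anyone sitting at 3, I'll compare observed heterozygosity with the average of 1 − p^m − (1 − p)^m over called loci, for m unrelated clones and allele frequency p. If that supports more than three, I'll raise the cap.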